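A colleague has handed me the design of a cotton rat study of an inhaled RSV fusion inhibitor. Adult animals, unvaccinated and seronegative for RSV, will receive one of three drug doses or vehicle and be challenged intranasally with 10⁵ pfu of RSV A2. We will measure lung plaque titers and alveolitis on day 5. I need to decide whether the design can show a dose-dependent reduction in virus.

I first need to be sure that the vehicle group will have culturable lung virus. A2 can fail on that count in cotton rats that have seroconverted to an A2-based Ad26 prefusion F vaccine, whose lungs are almost always plaque-negative. When such animals must be infected, the answer is a borderline vaccine dose with RSV B Wash 18537, since extra A2 hardly helps.

These animals have had no vaccine and carry no RSV antibodies. A2 replicates readily in naive cotton rat lungs, so the vehicle group should provide a clear titer against which to measure the drug. I have no reason to change strain or increase the inoculum.

I will randomize the animals, treat on the planned schedule, and challenge all groups from the same stock. On day 5, I will measure plaques per gram of lung and have the histology read blind. Then I will compare log titers across doses and against vehicle, allowing for values below the detection limit. I am approving the design with 10⁵ pfu of A2 as written.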